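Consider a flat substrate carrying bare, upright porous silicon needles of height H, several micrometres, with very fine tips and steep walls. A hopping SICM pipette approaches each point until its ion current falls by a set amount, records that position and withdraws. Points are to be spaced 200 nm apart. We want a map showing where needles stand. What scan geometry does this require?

Begin with the observed behaviour. One would expect a finite probe merely to widen each needle, yet vertical scans at this spacing can omit needles that electron microscopy shows. An empty surface and a needle array can therefore yield the same flat map. Inclined scans do show the needles, so the approach direction is the thing to change.

Let the pipette and its hopping axis make an angle θ with the substrate.

1. Withdrawing a distance L raises the tip by L sin θ. Clearing a needle requires L sin θ > H, giving the planning estimate L > H/sin θ.
2. An approach line grazing the apex meets the floor H/tan θ beyond the base. That is the approximate shadow, and only faces turned towards the pipette are recorded.
3. Positions are measured along a slanted axis, so needles appear as steps. Correcting the slope and then rotating gives an interpretable shape, though not validated dimensions.

An angle of 33° fits beneath a water-immersion objective, without necessarily being optimal. Choose it, hop more than 1.84H, and allow for shadows near 1.54H.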